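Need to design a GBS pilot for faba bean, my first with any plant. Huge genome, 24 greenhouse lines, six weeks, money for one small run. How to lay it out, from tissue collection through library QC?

I'd use a two-enzyme PstI/MspI protocol. Faba bean is about 13 Gb and mostly repeats, and methylation-sensitive PstI concentrates reads on a manageable, gene-rich fraction. ApeKI also works in faba bean, but gives more loci and needs more reads. Make 24 libraries, four duplicates from independent extractions and a blank. Aim for roughly 5 to 10 million reads each, and order adapters and book the run now.

In week one, collect 50 to 100 mg of young leaf from one tagged plant per line, since faba bean partly outcrosses and lines can be mixed. Freeze it immediately, take a spare sample and keep the plants. In week two, extract with CTAB plus 1 to 2% PVP and a reducing agent to control phenolics, then treat with RNase. A plant column kit is easier if you can afford it. Look for intact DNA on a gel and a 260/280 near 1.8, quantify by fluorescence, and test digest a few samples with a methylation-insensitive enzyme.

Use week three to take four samples through the whole protocol. Digest 200 ng for two hours at 37 °C, ligate barcoded adapters, clean with 0.8x beads and compare 12, 15 and 18 PCR cycles. Choose the lowest that gives enough library. In week four, prepare the full set, pool equal amounts, amplify in several parallel reactions and select about 250 to 500 bp.

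The final trace should be a broad smear without dominant spikes or a dimer peak near 130 bp. Repeat the cleanup if dimers remain, quantify by qPCR, and ask the facility about PhiX, because the shared cut site lowers base diversity. Submitting by the end of week four leaves two weeks for sequencing or a repeat.

Judge success by duplicate agreement and the number of loci reaching about 10x in most lines. If your lab has no barcoded adapters, get a service quote first, as outsourcing 24 samples may cost less than buying them.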